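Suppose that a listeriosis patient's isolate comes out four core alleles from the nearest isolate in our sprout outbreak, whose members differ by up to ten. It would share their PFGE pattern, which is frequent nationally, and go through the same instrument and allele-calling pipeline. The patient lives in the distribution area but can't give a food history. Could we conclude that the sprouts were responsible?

People usually question whether allele counts are comparable, but your shared pipeline takes care of that.

Your argument is that anything lying within a group's range of variation belongs to it. Yet a branch that split off just before the group arose, and has changed little since, can lie within that range as well. Widely distributed lineages offer many such branches.

Four alleles is thus compatible with the sprouts, but also with another food carrying a sister strain. You could add a false case and stop looking for its real source.

You can't conclude it yet, and a UPGMA cluster would be no stronger evidence. Find out whether the isolate falls inside the outbreak clade. Gather plenty of the grower's isolates, unrelated ones with that pattern, and an outgroup, then run neighbor joining on summary or assembly-based calls and root the tree. Only a handful of loci may mark the boundary, so confirm with whole-genome MLST or SNPs, inspecting reads wherever methods disagree. If both analyses place the patient within the grower's clade, call the link probable and seek purchase records to support it.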